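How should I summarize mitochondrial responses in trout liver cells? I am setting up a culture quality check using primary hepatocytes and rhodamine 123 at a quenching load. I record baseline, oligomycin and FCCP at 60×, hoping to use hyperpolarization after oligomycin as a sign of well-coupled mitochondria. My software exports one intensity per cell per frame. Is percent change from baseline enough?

No. Oligomycin can darken mitochondria themselves, making whole-cell intensity mimic hyperpolarization even after normalization. This is known from insulinoma lines, so check your hepatocytes directly.

Run a spatial high-pass filter, then use a maximum projection of the entire series to locate nuclear areas that always lack mitochondria. Report F/F₀ there from unfiltered, background-subtracted images. It tracks cytosolic dye and should increase with FCCP. Follow the filtered mitochondrial brightness separately. Count hyperpolarization only when the nucleus dims, since mitochondrial and whole-cell dimming alone suggests artifact. A flat nucleus does not, however, prove that ATP synthesis is absent.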